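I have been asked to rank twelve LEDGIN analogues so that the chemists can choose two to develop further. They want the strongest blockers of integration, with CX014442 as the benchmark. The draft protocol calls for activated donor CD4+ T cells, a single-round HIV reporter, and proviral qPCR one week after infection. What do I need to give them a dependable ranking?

My ranking depends on the vehicle wells, and those lose copies sharply between days 3 and 7. CX014442 wells above the IC50 do not, so a late harvest makes my benchmark look weaker. If the analogues differ in how well copies are retained, I could discard a good inhibitor.

The loss may well come from expressing cells being outgrown, which would penalize the compounds that best silence proviruses. I don't need to settle that to plan this.

I will harvest replicates on days 3 and 7 and run nested Alu-LTR qPCR against CCR5. Uninfected cells and reactions without Alu primers will give me the background to subtract. Then I will divide day 7 by day 3 for vehicle and every dose of every analogue, including the top dose.

Matching ratios with signals clear of background would let me use either day. Differing ratios would rule out the late ranking as a measure of initial integration. I have no proof that day 3 is truer, but it precedes that divergence. I will send both curves and nominate two compounds by their day 3 IC50s.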